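Returning a retina to darkness is meant to show whether a long recording has drifted. In certain primate cells, though, intervening light probably weakens the circuit's suppression of faint signals, so later responses read high and can conceal decline. Restoring the test conditions does not necessarily restore the tissue, a difficulty that reaches well beyond vision research.

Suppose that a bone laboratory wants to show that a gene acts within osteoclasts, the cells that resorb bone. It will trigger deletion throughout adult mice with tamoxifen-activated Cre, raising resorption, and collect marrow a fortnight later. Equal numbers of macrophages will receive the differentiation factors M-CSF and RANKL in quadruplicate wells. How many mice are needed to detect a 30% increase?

Before calculating, notice that the samples reach identical wells by different routes, and cells can stay changed by what they encounter on the way. The fortnight in a mutant body is the counterpart of the light exposure. It may prime precursors or shift their proportions, inflating the apparent intrinsic effect.

Such marrow can indeed yield extra osteoclasts when deleting the same genes in culture does nothing detectable. Since carry-over could be the whole explanation, no number of mice makes this design support the claim.

Instead, divide macrophages from each undosed mouse between vehicle and 300 nM 4-hydroxytamoxifen for 72 hours before RANKL. Confirm deletion, and correct for the drug's effect in littermates lacking Cre. Calculate the number of mice from the variation in those paired differences in a pilot.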